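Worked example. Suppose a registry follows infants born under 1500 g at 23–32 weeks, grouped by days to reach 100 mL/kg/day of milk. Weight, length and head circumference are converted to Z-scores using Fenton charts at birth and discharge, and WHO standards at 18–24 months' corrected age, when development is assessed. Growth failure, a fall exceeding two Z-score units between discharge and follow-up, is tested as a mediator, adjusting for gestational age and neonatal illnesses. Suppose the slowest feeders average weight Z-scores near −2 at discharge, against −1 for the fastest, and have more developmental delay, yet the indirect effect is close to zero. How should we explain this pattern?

The most likely explanation is that the mediator covers the wrong period, so the near-zero indirect effect cannot rule out poor growth as a link between slow feeding and delay.

Slow feeding acts on growth mainly in hospital. If the groups had similar Z-scores at birth, the one-unit gap at discharge is that effect, and it has already happened when the mediator's clock starts. An infant discharged at −2 must fall below −4 to count as having growth failure, which is rare, as most preterm infants hold their position or catch up. A child who stays at −2 is counted as having no growth failure. The switch from Fenton to WHO charts adds further error to the change score.

Feeding group therefore barely predicts the mediator, and any effect through hospital growth ends up in the direct effect. We should repeat the analysis using continuous birth-to-discharge change in Fenton Z-scores, including head circumference, and adjust for birth Z-score. Even then, slow feeding may partly mark illness that the adjustment has missed.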